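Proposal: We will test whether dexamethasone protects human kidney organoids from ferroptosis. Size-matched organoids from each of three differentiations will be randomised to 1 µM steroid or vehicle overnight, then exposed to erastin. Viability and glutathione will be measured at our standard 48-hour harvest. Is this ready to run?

Review: Batch variation is the obvious objection, but randomising within differentiations answers it. My concern is the long blind interval after the challenge. When a treatment has several consequences, the one that dominates first may later be overridden. Blocking the trafficking protein dynamin fills fly gut cells with fat within hours, yet a day later much of it is gone, possibly because uptake fails as well as export.

Your harvest could likewise show benefit while concealing earlier harm. In a tubular cell line, dexamethasone worsens erastin-induced death at 16 hours but lessens it at 24, apparently because receptor-dependent ferritin induction and reduced labile iron come to outweigh glutathione depletion. Whether organoids do this is unknown.

Please pilot 8, 16, 24, 32 and 48 hours, adjusting to span first death through extensive control death. Report the steroid-to-vehicle viability ratio separately for each harvest, and test the treatment-by-time interaction. Add ferritin heavy chain and labile iron to the glutathione assay, early and late, with steroid-only controls.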